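One drug releases the protein TetR from DNA in malaria parasites. Fuse a candidate activating domain to TetR, and you might credit the domain with all the expression that the drug removes. But TetR alone can drive expression, for unknown reasons.

Now take fly neurons, where a silencing hairpin raises the activity of the energy sensor AMPK. You credit the silenced gene, yet targetless hairpins do it too, possibly by occupying the silencing machinery.

Each comparison takes away a whole package and attributes the difference to one part.

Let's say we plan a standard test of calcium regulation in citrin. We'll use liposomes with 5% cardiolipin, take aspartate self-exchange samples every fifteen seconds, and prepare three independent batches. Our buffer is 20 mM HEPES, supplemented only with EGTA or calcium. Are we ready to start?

What is our package? Calcium is both a possible signal, like the domain or targeting sequence, and a counter-ion for lipids, its equivalent of bare TetR. Remove it at low salt and transport can disappear, apparently because anionic membranes become unstable. All three batches could show convincing, false regulation.

So we need two changes. First, replace the charge: form the liposomes with about 3 mM MgCl₂ and 5 mM EGTA, and hold free magnesium near 1.5 mM in both conditions. Second, assay the transport domain by itself. If it responds similarly, the sensor isn't the explanation. With magnesium supplied, you should find citrin indifferent to calcium.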